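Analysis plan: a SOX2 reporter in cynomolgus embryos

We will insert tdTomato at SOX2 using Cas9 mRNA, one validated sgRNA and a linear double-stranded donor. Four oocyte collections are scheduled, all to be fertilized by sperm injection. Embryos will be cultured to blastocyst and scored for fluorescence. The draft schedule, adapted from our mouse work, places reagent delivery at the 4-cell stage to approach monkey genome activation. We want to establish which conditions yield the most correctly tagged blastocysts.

**Stage.** The schedule will change to zygote injection, which is the most consequential decision here. Cynomolgus knock-in is expected to be highest in zygotes, much lower at two cells and lowest at four. Injecting every blastomere does not make up the loss. For n independent cells with success probability p, the positive fraction is 1 − (1 − p)^n, and a falling p can outweigh a rising n.

**Delivery.** We will inspect embryos from about six hours after sperm injection and deliver 1–3 pl when two pronuclei are visible. The mix will contain Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and donor with roughly 800-base homology arms (100 ng/µl).

**Groups.** Each collection will be split at random. Both halves will receive CasRx mRNA (100 ng/µl), one with three or four POLQ guides (50 ng/µl each) and the other with matched control guides. Transient POLQ knockdown suppresses microhomology-mediated end joining, which competes with homology-directed repair.

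**Verification.** Quantitative RT-PCR on embryos assigned to that purpose in advance will test whether POLQ transcripts fell. Both insertion junctions will be sequenced in fluorescent blastocysts.

**Endpoint.** We will divide positive blastocysts by all embryos injected for culture, including those that arrest, because a rate among survivors would conceal toxicity. We will calculate the POLQ-minus-control difference within each collection and report every difference alongside the mean. No conclusion will be drawn from fewer than three rounds.

**Decision rules.** Knockdown will be retained if it consistently improves this endpoint. A later stage will be adopted only if it outperforms a concurrent zygote group.

**Limits.** Support for the stage ranking is thin, its cause is untested, and the gap at SOX2 is unknown. The best time within the zygote stage is also unsettled, and Cas9 protein or other donors may behave differently. Our conclusions will cover cultured embryos only and will not establish the genomic safety of the knockdown.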